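Pressure-sensing cages are meant to measure rodent sleep without electrodes. They rely on stillness and steady breathing, and overstate sleep more for some drugs than others, probably because a sedated animal can meet both criteria while awake.

Oil-misted plates are meant to rank bacterial surfactants by the halo around each colony. Molecules that travel farther, probably through better solubility, can beat more active ones that stay put. Both methods give credit for an irrelevant talent.

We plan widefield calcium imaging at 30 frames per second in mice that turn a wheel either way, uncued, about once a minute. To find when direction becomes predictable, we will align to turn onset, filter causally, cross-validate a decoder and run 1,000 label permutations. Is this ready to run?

This onset, too, can be improved by something other than its intended cause:

- Scored sleep and halo width correspond to decoding lead.
- Stillness and mobility correspond to the calcium signal's relaxation time.
- The overrated drug or strain corresponds to a slow signal credited with foresight.

In models, looking back from self-timed actions produces a ramp even without forecasting power. None of the listed safeguards detects this, since the chosen epochs truly differ.

Amend the plan first. Keep the continuous movie, draw past-only windows at fixed intervals through every wait, and test next-turn prediction on held-out blocks. Retain the aligned curve only alongside a null with matched dynamics, in which an independent random gate releases turns at the observed rate.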